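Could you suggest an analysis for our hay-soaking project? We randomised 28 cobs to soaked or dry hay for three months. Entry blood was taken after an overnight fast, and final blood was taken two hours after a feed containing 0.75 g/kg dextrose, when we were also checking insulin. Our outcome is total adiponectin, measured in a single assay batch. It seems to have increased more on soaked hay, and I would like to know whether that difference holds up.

An adiponectin result reflects the animal's underlying concentration plus any immediate response to feeding. That response matters for the high molecular weight fraction, which can climb by roughly a fifth to a half within two hours of a glucose meal. For that fraction, or its ratio to the total, you would need pre-meal blood at both visits. You measured total adiponectin, which appears stable over this test, so your samples can be compared in the ordinary way.

1. Plot each cob's entry and final concentrations by diet.
2. Fit the model log(final) = intercept + b × log(entry) + c × diet, coding soaked hay as 1 and dry hay as 0, and using natural logarithms.
3. Inspect the residuals for unequal spread and influential animals.
4. Report 100 × (exp(c) − 1), with its 95% confidence interval, as the percentage difference between diets.

If the interval lies above zero, you have evidence that soaked hay raised total adiponectin relative to dry hay. There is no need to bleed the cobs again.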